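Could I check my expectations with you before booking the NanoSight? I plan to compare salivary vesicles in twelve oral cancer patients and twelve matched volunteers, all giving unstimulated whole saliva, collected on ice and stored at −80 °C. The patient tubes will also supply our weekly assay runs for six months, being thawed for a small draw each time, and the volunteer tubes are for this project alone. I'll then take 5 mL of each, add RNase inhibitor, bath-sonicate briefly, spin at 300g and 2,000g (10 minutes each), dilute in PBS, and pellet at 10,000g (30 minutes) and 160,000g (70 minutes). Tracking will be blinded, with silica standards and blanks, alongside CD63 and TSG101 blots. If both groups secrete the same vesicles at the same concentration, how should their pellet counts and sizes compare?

The spins and tracking are the same for everyone, so any difference would have to arise earlier. One freeze and thaw shared by both groups wouldn't worry me much. But weekly draws for six months means roughly 26 thaws for the patient tubes, against one for the volunteers.

Is that enough to matter? This is whole saliva, so it is frozen with its epithelial cells, leukocytes and bacteria still in it. Repeated cycles will break up more of those cells, making membrane fragments small enough to escape the 2,000g spin and land in your vesicle pellets. Meanwhile, some real vesicles will rupture, fuse or clump, and the clumps will pellet earlier. Debris pushes counts up and vesicle loss pushes them down, and I can't say which will win, but there's no reason to expect them to cancel.

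Brief sonication won't restore the original population, and blinding, standards and blanks can't correct a real change in the sample. CD63 and TSG101 can shift with the same damage. Since thaw history tracks diagnosis exactly, you couldn't separate the two afterwards.

I'd set aside a single-use 5 mL aliquot from everyone at collection, ideally cleared of cells before freezing, and supply the weekly runs from other tubes. As planned, expect the groups to differ even with identical secretion: patient pellets will probably show broader, larger-skewed sizes and altered counts, which could easily be mistaken for a cancer effect.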